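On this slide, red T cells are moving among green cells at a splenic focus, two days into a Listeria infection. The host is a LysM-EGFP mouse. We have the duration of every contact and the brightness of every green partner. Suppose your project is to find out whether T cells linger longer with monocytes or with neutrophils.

First, check those partners' identities with independent markers. Stain matched infected and healthy spleens, gate CD11b-positive cells, and overlay EGFP for Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes. At rest, neutrophils are severalfold brighter. By this stage of infection, expect the curves to nearly coincide, so a bright partner could be either cell. The evidence is limited, which is another reason to look for yourself. If they overlap substantially, report contacts with myelomonocytic cells, and add a subset-specific label before claiming that T cells prefer either type.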